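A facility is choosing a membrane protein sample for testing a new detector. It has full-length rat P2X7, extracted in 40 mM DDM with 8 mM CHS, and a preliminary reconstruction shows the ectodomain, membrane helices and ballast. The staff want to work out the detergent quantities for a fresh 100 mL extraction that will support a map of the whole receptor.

Averaging preserves features that particles share, so a receptor with disordered cytoplasmic domains yields only extracellular and transmembrane density. Human P2X7 gives such maps when cholesteryl hemisuccinate (CHS) is scarce, which is why its extraction uses about 17 mM. This receptor comes from rat, so that requirement does not apply and 8 mM stands. Mass equals concentration times volume times molar mass. The staff therefore need 0.040 mol/L × 0.100 L × 510.6 g/mol, or 2.04 g, of DDM, and 0.008 mol/L × 0.100 L × 607.9 g/mol, or 486 mg, of CHS Tris salt.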